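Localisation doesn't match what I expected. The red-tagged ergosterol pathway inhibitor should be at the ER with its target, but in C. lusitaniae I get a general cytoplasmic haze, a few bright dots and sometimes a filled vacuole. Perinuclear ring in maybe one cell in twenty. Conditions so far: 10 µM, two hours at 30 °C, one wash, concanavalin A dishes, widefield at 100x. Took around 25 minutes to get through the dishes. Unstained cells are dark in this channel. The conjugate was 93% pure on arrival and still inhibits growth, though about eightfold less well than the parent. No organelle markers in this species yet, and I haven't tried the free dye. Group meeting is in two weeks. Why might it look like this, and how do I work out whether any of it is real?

My best bet is that excess probe is hiding a small target-bound pool, with the tag steering much of it elsewhere. Growth inhibition doesn't prove that the fluorescence marks the target, since a little untagged parent could explain it.

- Overloading is likeliest. Try 0.1, 1 and 10 µM for 15, 30 and 120 minutes, looking for rings early and at low dose. Load log-phase cells in growth medium, since some tagged azoles label poorly in buffer.
- The dots and vacuoles may reflect tag-driven accumulation in lipid droplets or endosomes. Compare free dye, and co-stain with BODIPY 493/503 and CMAC, which need no genetics.
- Signal may redistribute while dishes wait. Stagger them, wash three times, and image within five minutes.
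- Cleaved dye or a fluorescent impurity could contribute. Check the stock and a cell extract by LC-MS if free dye looks similar.
- The probe is still a drug, so long exposure may damage membranes and let more in. Check with SYTOX Green if brightness climbs sharply late on.

The most telling experiment is competition. Pretreat for 30 minutes with a 10 to 20-fold excess of parent, alongside a solvent control. Signal that disappears is probably specific binding. Add Hoechst to confirm that rings surround nuclei, and take z-stacks, because widefield blur easily hides ER.

Do the titration and free dye this week, then competition and repeats next week, scoring about 100 cells per condition blind. If nothing competes, report the localisation as unvalidated and try S. cerevisiae with a GFP-tagged target, or a smaller dye.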